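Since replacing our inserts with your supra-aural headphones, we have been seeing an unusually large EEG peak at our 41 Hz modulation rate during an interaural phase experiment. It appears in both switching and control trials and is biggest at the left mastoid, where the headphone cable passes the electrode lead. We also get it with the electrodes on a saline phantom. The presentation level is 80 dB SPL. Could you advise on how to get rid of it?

This is almost certainly electromagnetic pickup from the headphones or their cable, since a saline phantom has no neural response. The surest fix is to return to tube inserts, with the transducers clipped well away from the electrodes.

If you need the supra-aurals, start with the cable. Route it away from the left mastoid, ideally 20 to 30 cm from the electrode leads, crossing only at right angles. Braid the electrode leads together, and keep impedances below 5 kilohms and within 2 of each other. A shielded audio cable, grounded at the source, may also help.

Test each change on the phantom at 80 dB SPL. If moving the cable does little but lifting the earcup away reduces the peak, the driver is responsible. In that case, replace the mastoid electrodes with one at the nape, since ordinary foil won't block its magnetic field. Dropping to 70 dB SPL will also help. Alternating carrier polarity in both ears together between trials preserves interaural phase and cancels linear pickup, though rectified pickup at 41 Hz will survive.

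Before resuming, confirm that 41 Hz is indistinguishable from neighbouring bins in a phantom recording as long as a real session. Treat the 41 Hz data already collected with these headphones as contaminated, because subtracting condition amplitudes won't reliably remove the artifact.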